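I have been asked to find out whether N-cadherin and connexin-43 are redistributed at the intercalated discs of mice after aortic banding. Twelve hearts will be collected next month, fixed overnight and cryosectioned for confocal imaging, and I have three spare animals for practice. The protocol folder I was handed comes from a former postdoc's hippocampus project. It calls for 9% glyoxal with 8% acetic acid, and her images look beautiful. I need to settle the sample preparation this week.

That acetic acid was chosen for brain, and I am fixing heart. Here even 0.8% can cut N-cadherin signal-to-noise severalfold, down to the level of overnight paraformaldehyde (PFA). Her stronger recipe also shrinks myofibers, which I could mistake for remodeling.

I will start with plain 3% glyoxal: 3.75 mL of 40% stock in 46.25 mL PBS, without acid or ethanol, and I will record its pH. I will perfuse the left ventricle with PBS and then fixative, and immerse overnight at 4°C. After washing come 15% and 30% sucrose, overnight each, then freezing and sectioning. Sections get an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 before blocking.

The evidence for this is thin, especially for connexin-43, so my spare hearts will compare plain glyoxal with 15-minute and overnight PFA. Overnight PFA alone would be too easy to beat. I will divide peaks by valleys on intensity profiles across the discs, and check eosin sections for widened gaps. Acid is something to test later, separately from ethanol.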